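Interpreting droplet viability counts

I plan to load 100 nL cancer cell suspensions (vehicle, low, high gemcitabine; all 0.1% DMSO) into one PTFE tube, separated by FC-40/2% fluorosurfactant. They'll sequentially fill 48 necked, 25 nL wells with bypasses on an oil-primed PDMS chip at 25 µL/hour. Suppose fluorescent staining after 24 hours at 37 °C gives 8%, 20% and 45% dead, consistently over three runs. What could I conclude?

Droplet isolation was developed around aqueous reagents that stay out of fluorinated oil and do not partition into the device. Hydrophobic drugs can violate that assumption, but gemcitabine is very polar, so little should enter FC-40 or PDMS. Oil priming and surfactant keep a film between each plug, the walls and previously trapped droplets. Each 100 nL plug fills about four wells, and passes a filled one in roughly 15 seconds. Substantial exchange would require merging, which should be visible. Trace carry-over would also tend to narrow the differences between conditions, and could hardly create this ordered response.

Droplet culture also suits cells that tolerate suspension, and assumes that volume stays stable. Adherent cancer cells may suffer without attachment, and PDMS lets water escape at 37 °C. However, vehicle droplets share both stresses and the DMSO, and only 8% of their cells die. These effects could shift drug sensitivity but are unlikely to explain 45% death.

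The reasonable conclusion is that gemcitabine causes reproducible, dose-dependent death in these droplets, about 12 and 37 percentage points above vehicle at 24 hours. Two doses do not establish an IC50, and because gemcitabine kills slowly, these counts probably understate its eventual effect.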